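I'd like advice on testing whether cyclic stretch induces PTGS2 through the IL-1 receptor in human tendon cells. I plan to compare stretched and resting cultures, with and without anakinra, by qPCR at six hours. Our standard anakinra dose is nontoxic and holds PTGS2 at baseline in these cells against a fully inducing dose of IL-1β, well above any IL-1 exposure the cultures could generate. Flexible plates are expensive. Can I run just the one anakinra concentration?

Yes, one concentration is enough. Trouble comes when an antagonist is validated on one transcript and then trusted for another. In human proximal tubular cultures, for example, anakinra can sharply lower IL-1β mRNA and leave Fas induced. Your dose already abolishes ligand induction of PTGS2, the very gene you will interpret, at an exposure that covers your experiment.

Set up resting and stretched cultures, each with vehicle or anakinra. Use your standard pretreatment, keep the drug present throughout, and grow the resting cells on the same flexible membranes. Harvest everything at six hours, normalize to reference genes unaffected by stretch, and repeat with independent donors. Then compare the induction by stretch under vehicle with that under anakinra.

A smaller induction supports a contribution from the IL-1 receptor. An unchanged induction is evidence that stretch does not need that receptor to raise PTGS2, which is the question you asked. Go ahead with the four conditions, and spend any spare plates on biological replicates.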